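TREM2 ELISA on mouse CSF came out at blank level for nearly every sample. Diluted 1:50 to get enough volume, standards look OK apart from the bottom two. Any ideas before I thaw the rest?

My best bet is that 1:50 put your samples below the assay's working range, particularly with the bottom two standards failing. Keep the rest frozen for now. Multiply your lowest reliable standard by 50 to get the concentration the neat CSF needed to reach, and compare that with published values for your model. If the few positives were from old or diseased mice, that would fit.

Test spare or pooled CSF at 1:5, 1:10 and 1:20 with freshly made standards, and a soluble mouse brain extract as a positive control. Spike one CSF well with a mid-range standard too. Signal appearing at lower dilutions confirms the problem, while poor spike recovery suggests interference, so try the recommended diluent with carrier protein. If the spike recovers but both CSF and brain are blank, check that the kit detects native, soluble mouse TREM2.

To stretch the volume, use half-area plates if you coat your own, where 5 µl of CSF gives one 25 µl well at 1:5. Overnight sample incubation at 4°C can improve sensitivity, and thorough washing helps if high blanks are swamping the bottom standards.

If you still can't get onto the curve, move to a more sensitive platform such as MSD. When you do thaw the samples, use low-binding tubes and note any blood contamination.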